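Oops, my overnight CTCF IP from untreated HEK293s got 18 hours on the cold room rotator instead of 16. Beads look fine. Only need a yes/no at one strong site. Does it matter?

No, 18 hours in the cold room is well within the normal range for an overnight CTCF IP, and the extra two won't change a yes/no call at a strong site. Carry on with your usual washes, and compare the site with your IgG or a negative region as you normally would.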